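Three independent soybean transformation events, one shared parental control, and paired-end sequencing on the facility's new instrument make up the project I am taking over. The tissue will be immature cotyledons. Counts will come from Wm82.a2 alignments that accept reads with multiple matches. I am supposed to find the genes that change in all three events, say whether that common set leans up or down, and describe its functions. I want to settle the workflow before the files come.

The essential step is to find out, by sequence, which hits are really ribosomal DNA. I'll pool the hits from all three contrasts, align them to reference rRNAs from the nucleus, chloroplast and mitochondrion, and go through the marginal ones by hand. With no matches, I can take the overlap at face value.

It is tempting to trust anything that appears three times, but all three contrasts use the same controls and the same annotation. With this tissue and mapping, rDNA segments labeled as genes get through cutoffs for significance, effect size and abundance, and collapsing splice variants leaves them in. Nearly all point one way, and they can amount to between a quarter and a third of a line's decreases. That could decide which way my common set leans. Genes for ribosomal proteins stay in a separate bin, since those are proper mRNAs that can run against the rDNA trend.

If I do find rDNA, I next need each library's rRNA share, which is the number of reads matching rRNA over the number sequenced, with every read contributing once. I'll graph it by line and extraction batch and follow up any oddity, especially among the shared controls.

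Shifts between batches of one line would send me to the bench records for a handling difference. A shift between the events and the parent would need its own assay before I named a cause. For that I'd have all four lines freshly extracted together, skipping poly(A) selection and ribosomal depletion.

With unequal shares, I'll first try taking the rDNA models out ahead of normalization and repeating the tests. It removes those hits, though it isn't known to help the rest.

Finally, I'll list increases and decreases for each event and for the overlap, with and without rDNA, and write the account of direction and function from the non-rDNA overlap.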